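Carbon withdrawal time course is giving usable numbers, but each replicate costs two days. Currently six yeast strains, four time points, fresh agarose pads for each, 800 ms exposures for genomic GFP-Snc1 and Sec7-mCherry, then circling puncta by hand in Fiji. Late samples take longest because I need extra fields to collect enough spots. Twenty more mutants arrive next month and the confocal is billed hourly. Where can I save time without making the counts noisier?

Automate the counting and replace the pads with a multiwell plate. First, though, check why the late samples have so few spots, because both reporters may be dispersing. Carbon withdrawal can release Sec7 from membranes, and weakly expressed GFP-Snc1 goes diffuse in potassium acetate while GFP-Snc2 stays bright on the late Golgi. Your medium may differ, so before tagging twenty mutants, compare your pair in wild type with GFP-Snc2 (own locus, SED5 promoter) plus the integral marker Drs2-3xmCherry. Switch if they stay clearer, unless you need Snc1 itself. Starved cells also have fewer late Golgi puncta, so low counts may be your result, and imaging until you have enough spots can bias it.

1. Fix the number of cells. Start with about 100 per sample in three independent cultures, and report puncta per cell, including zeros. Subsample your existing data to see where extra cells stop helping, since variation between cultures often dominates.

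2. Batch the analysis. Segment cells with Cellpose or YeaZ and detect spots with TrackMate's LoG detector, starting near 0.4 µm diameter. Validate against about 20 hand-counted fields, including late ones, then freeze the settings. Record total cell fluorescence too, to distinguish dispersal from loss.

3. Use a glass-bottom 96-well plate coated with 1 to 2 mg/ml concanavalin A. Wash three times with carbon-free medium, stagger the starts to match the imaging order, and use saved positions with hardware autofocus. Take fresh fields at each time point to avoid bleaching, and compare once against pads.

4. Get more from each frame. Aim for an even monolayer of 50 or more cells. On a camera system, try 2 × 2 binning with 200 to 400 ms exposures if the binned pixels stay around 130 nm or smaller. Otherwise leave the exposure alone, as handling probably costs you more.

5. Screen the mutants at two time points, baseline and your most informative one, with wild type on every plate. Choose a time when the response is about half complete to catch both faster and slower mutants, and give only the hits the full course.

If the bill is still too high, test widefield with deconvolution, which often works well for dim yeast puncta. I'd start with the test strain and the analysis this week, since building one and scripting the other need no microscope time.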